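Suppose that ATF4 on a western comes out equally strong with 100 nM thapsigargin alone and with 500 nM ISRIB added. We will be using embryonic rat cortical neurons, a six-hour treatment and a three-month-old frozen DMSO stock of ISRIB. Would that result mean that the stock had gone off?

You would be inferring a dead compound from one unmoved endpoint. A live compound gives the same picture whenever the cells let it reverse some effects of a signal and not others. With only ATF4 to go on, you could replace sound ISRIB and get the same band again.

At these doses, cortical neurons can keep nearly all their ATF4 while ISRIB partly restores their protein synthesis. Why is unknown, and reports conflict, so test it yourself.

Put the same aliquot on stressed HEK293 cells, where good stock blocks ATF4. Give some stressed neurons 2 µM GSK2606414, a PERK inhibitor, to confirm that their band can fall. Finally, assay neuronal translation at five hours with a 30-minute pulse of 50 µM homopropargylglycine in methionine-free medium. If HEK293 ATF4 falls and neuronal labelling rises, keep the stock.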